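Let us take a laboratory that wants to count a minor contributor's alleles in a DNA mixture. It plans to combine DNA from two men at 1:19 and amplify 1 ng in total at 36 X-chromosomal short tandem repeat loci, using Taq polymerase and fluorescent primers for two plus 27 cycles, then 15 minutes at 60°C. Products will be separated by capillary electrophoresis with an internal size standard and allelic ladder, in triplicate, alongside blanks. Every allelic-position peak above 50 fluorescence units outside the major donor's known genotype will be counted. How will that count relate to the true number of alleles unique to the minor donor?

The mixture contains 50 pg from the minor donor and 950 pg from the major. Each man has one X, so each locus starts with roughly eight minor copies and 145 major copies. Eight copies will rarely be missed altogether, although sampling will make peak heights uneven and some weak peaks may fall below threshold. On average, a minor allele will stand at about 5% of the major peak.

During amplification, not all copies of the major allele keep their length. Taq slips on repeats, producing stutter, chiefly one repeat shorter, at typically 5–15% of the parent peak. These products carry the same dye and migrate exactly at allelic positions. The 60°C hold completes adenylation but does nothing to remove them. For stutter to be harmless, it would have to stay below 50 units while the minor alleles exceeded it, yet it is usually as tall as those alleles or taller. A major peak of 4,000 units, for example, would give a minor peak near 210 and stutter of roughly 200–600.

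The counting rule then accepts this stutter because it lies outside the major genotype. Triplicates reproduce it, and blanks lack the template to reveal it. As a rough estimate, the men might differ at 25 of the 36 loci. Stutter could supply 30 or more peaks, with perhaps six to eight coinciding with true minor alleles. That gives around 50 counted peaks, before adding forward stutter. Modest dropout would not offset this excess.

The count will therefore substantially overestimate the minor donor's unique alleles, plausibly about twofold, and may exceed the 36 that one man could ordinarily carry. The laboratory should amplify the major donor alone at matching input, set locus-specific stutter limits or model peak heights, and check calls against the minor donor's separate profile. Minor alleles in stutter positions will often remain unresolved, so a filtered count should be treated as a lower bound.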